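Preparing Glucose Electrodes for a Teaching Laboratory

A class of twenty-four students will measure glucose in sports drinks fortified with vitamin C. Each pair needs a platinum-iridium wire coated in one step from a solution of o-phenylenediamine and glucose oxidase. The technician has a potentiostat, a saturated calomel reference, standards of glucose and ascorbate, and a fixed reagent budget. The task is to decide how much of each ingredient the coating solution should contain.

Use 300 mM monomer with 1 mg/mL enzyme, and deposit at +0.7 V for 15 minutes. With monomer this concentrated, five times as much enzyme generally adds no sensitivity, so enzyme is the ingredient on which to save.

Saving on monomer is riskier. A 10 mM solution still produces a tight barrier, and its greater proportion of enzyme looks advantageous. Nevertheless, the coating may incorporate very little active enzyme, making the glucose response around fiftyfold weaker. An ascorbate test alone would pass such an electrode.

Qualify each candidate recipe on several wires. Record current density up to near-saturating glucose and fit J = Jmax/(1 + KM/[glucose]). The quotient Jmax/KM approximates sensitivity, and a depressed Jmax points to poor loading. Then select the recipe whose ascorbate current is the smallest fraction of its glucose current at the concentrations in the diluted drinks.

The monomer effect has not been consistent across laboratories. Before preparing the class set, verify it by testing stepwise dilutions beside wires made at full strength.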